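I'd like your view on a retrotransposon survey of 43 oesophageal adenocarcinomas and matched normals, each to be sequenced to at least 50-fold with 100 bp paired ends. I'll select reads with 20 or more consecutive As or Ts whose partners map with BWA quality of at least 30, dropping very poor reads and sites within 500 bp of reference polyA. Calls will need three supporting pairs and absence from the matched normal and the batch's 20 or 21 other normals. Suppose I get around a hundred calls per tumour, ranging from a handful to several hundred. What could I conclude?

The signal begins as a polyadenylated RNA copied into tumour DNA by L1 machinery. Fragments spanning its tail can yield one polyA read and one uniquely mapped partner. At 50-fold depth, a clonal heterozygous insertion in a reasonably pure tumour should provide several to tens of such pairs, as a rough estimate. Some are lost because homopolymers sequence poorly, while mapping and proximity filters discard insertions in repeats or near reference polyA. Subclonal events may miss the three-pair threshold. These steps all lower the count.

Inherited insertions could enter the final list if missed in the normal. However, if roughly ten supporting pairs are expected, random sampling gives none far less than 1% of the time. Even poorly detected variants must also escape 20 or 21 other normals, leaving mainly rare ones. Explaining a hundred calls would require implausibly many such misses per patient.

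Artefacts could also enter, but reference tracts are filtered, recurrent mapping errors should appear in the normals, and random chimeras rarely place three independent pairs at one site. Tumours with only a handful of calls also suggest a low shared background, provided library quality is comparable.

The reasonable conclusion is that somatic retrotransposition, most likely L1-driven, is common in these cancers and varies widely between tumours. About a hundred is probably an underestimate, and purity will contribute to the spread. PCR and junction sequencing of a subset would measure accuracy. PolyA alone does not distinguish L1 itself from transductions, Alu or other mobilised RNAs, or show that the insertions drive the cancer.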